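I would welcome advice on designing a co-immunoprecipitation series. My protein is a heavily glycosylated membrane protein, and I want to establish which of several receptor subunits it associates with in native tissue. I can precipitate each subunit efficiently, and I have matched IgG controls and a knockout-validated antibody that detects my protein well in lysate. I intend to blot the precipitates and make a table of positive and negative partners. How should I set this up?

The most important change is to read every precipitate with antibodies to separate epitopes. Partners may bind differently modified pools, and one antibody may recognize only some, even after denaturation. Knockout validation establishes specificity but cannot show that all pools are visible, so your table could exaggerate selectivity.

1. Choose two well-separated epitopes away from likely glycosylation sites. For α2δ1, use the α2 N terminus and δ1, although termini are not best for every protein.
2. Split each reduced eluate across one blot per antibody, including your current one. Put input and IgG precipitate on each, and image whole lanes.
3. Enter a positive when both chosen probes repeatedly exceed IgG. Enter "not detected" only when all probes are negative despite efficient bait capture.
4. Compare the ratio of unsaturated signals from two antibodies across partners. If it varies, reload to equalize the main probe's signal, which tests for a simple sensitivity difference.
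5. Compare PNGase F and mock digests of each precipitate. A shift demonstrates glycosylation, but only a recovered signal supports masking by sugars.

Masking remains a hypothesis, so digestion cannot replace the second antibody.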